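An electrophysiologist would naturally assume that a knockdown is ready to test once its reporter glows. Yet in cultured mouse cerebellar neurons, depleting the protein DPP6 changes resting conductance much more at two weeks than at nine days, probably because the cells mature. Early recordings can dismiss a working reagent.

A parasitologist might equally trust a one-week count of the holes that Toxoplasma makes in a cell layer. Some drug-tolerant mutants need nearer twelve days, and are scored as killed. Both researchers close the books before the outcome has had time to show, which we ask users to consider before booking.

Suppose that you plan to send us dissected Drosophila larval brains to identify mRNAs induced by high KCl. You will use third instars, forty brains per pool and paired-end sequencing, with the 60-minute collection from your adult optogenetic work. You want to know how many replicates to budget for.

Replicate number depends on effect size, and yours will be measured on a timetable made for another preparation and stimulus. Your collection could be the nine-day recording or the one-week count, with slowly induced genes written off as unresponsive. Extra libraries would then measure a stunted response more precisely.

In dissected adult brains, KCl induction does trail optogenetic induction, for no established reason. An hour gives only about 2.5-fold for hr38 and mostly stress-gene hits, so we recommend about 90 minutes. We can only suspect the same in larvae, and even the adult peak may be later.

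Before fixing your budget, run qPCR at 60, 90 and 120 minutes in 85–90 mM KCl, with NaCl lowered to compensate. Include time-matched saline and fresh dissections, and assay hr38, sr and heat-shock transcripts. Take the earliest time with clear marker induction that stress no longer dominates, and estimate replicates from the effect and scatter at that time.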